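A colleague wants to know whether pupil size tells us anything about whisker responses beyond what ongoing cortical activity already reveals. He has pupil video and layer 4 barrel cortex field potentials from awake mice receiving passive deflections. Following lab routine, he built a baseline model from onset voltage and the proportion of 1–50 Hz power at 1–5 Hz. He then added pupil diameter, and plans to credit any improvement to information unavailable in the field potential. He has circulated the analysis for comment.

The baseline needs strengthening before this comparison can be interpreted. Its 1–5 Hz band was adopted for anesthetized cortex, whereas waking states also differ at considerably higher frequencies. It may leave out around a third of what voltage and synchronization can predict. Because the pupil tracks waking state, it could get credit for information that was in the electrode signal all along.

He should reserve 30% of each recording and recompute the ratio from the two seconds before each stimulus, with several numerator lower limits from 1 Hz and upper limits spanning 5 to at least 40 Hz. Five-fold cross-validation on the remaining trials should choose the band. An upper limit near 30 Hz would be unsurprising. Adding electrodes or using a more flexible learner is no substitute for this search.

He can then compare variance explained on the reserved trials for the conventional baseline, the tuned baseline, and the tuned baseline plus pupil. The last difference measures what the pupil adds to these two predictors, and should be reported with the selected band.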